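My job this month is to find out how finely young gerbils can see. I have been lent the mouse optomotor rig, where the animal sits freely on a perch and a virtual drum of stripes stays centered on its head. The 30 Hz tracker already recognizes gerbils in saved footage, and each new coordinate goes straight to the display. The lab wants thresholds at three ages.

A rushed threshold could mistake agitation for poor sight. Instant recentering makes stripes swell like an approaching object, so a gerbil might flinch, move the drum and flinch again. I will deliberately make the center trail, starting with the mean of 20 head positions while rotation and scoring bypass it. This loop is only informally described in mice, so I must watch live gerbils. I will compare head and center logs, extend the average until any self-sustaining jerking ends, and use that setting at every age.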